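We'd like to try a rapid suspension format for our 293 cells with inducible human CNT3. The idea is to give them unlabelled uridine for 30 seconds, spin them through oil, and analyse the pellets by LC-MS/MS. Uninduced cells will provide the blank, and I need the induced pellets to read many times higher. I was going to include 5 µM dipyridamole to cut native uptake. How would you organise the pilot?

Run induced and uninduced cells side by side, each with and without dipyridamole, before you commit to it. In the standard 10-minute LC-MS/MS uridine assay in your line, 5 µM dipyridamole halves the ratio, because controls rise almost fourfold while induced cells only about double. Larger induced peaks alone would mislead you. Whether the penalty carries over to a 30-second exposure isn't established, which is why the pilot needs all four groups.

Add a further induced and uninduced pair with 50 nM nitrobenzylthioinosine (NBMPR), delivered with the substrate. This is the default for a wide uridine ratio in these cells. With 10 µM uridine for 10 minutes at 37 °C it gives a little over twentyfold, and no inhibitor is nearly as good.

Replicate every group. For each inhibitor, divide the treated signal by the untreated signal, separately for induced and uninduced pellets. If the uninduced factor is greater, beyond replicate scatter, drop that inhibitor. Then take forward whichever remaining condition gives the widest induced/uninduced ratio.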